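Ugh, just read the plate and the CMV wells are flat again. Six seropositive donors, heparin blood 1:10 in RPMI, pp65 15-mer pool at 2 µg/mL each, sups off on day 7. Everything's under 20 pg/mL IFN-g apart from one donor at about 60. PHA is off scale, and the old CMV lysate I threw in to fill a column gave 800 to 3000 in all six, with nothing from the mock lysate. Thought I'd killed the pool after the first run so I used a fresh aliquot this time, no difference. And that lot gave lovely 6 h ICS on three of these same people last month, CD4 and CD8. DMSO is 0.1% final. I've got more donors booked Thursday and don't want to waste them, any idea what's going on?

My bet is that the pool is fine but suits a seven-day 1:10 culture poorly. Your ICS and lysate results largely clear the peptides, donors and ELISA. Free 15-mers probably get chewed up by blood peptidases, giving only a brief pulse to the few cells in the well. Lysate provides longer-lasting antigen, many more CMV proteins and some innate help. Pools do work at day seven in some labs, so check before switching for good.

For Thursday, I'd run these side by side, ideally including one of your ICS responders:

1. Make the main assay undiluted or 1:2 blood, about 0.5 mL per condition, with the pool at 1 to 2 µg/mL each. Take supernatants at 18 to 24 hours, with DMSO and PHA controls and no brefeldin.
2. Keep the 1:10, day-seven plate with lysate and mock, so every donor gives you usable data. If you can get low-endotoxin recombinant pp65, add it at 5 µg/mL as the direct comparison with your pool, with a seronegative donor to check specificity.
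3. On that plate, compare a single dose of pool with top-ups on days one and three, matching the DMSO. Rescue points to peptide loss, but top-ups are unproven, so failure won't exclude it.
4. If you have anti-CD28 and anti-CD49d, try 1 µg/mL each, with and without pool. Rescue there points to weak costimulation.

If the overnight works and the pool stays flat at day seven, use overnight for peptides and keep day seven for protein or lysate. If it's flat too, recheck the pool dilution against your ICS notes. Freeze spare PBMC on Thursday so you can fall back on ELISpot without rebleeding anyone.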